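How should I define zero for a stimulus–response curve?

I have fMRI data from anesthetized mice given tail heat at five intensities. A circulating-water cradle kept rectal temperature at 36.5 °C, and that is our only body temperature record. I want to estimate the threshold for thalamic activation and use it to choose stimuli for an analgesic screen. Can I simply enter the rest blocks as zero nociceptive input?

Check that assumption first. A floor that maintains core temperature through a small contact area can heat the belly to a noxious 44–47 °C, even with the back around 35 °C. That would persist through rest blocks and might shift your threshold, although the fMRI effect is untested.

Recreate the original cradle, coil and water settings with a mouse, and measure skin contact over the pipes with a probe calibrated in the field. Above roughly 39 °C, flag the old curve and establish your screening threshold in an enclosure warmed to 36 °C.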